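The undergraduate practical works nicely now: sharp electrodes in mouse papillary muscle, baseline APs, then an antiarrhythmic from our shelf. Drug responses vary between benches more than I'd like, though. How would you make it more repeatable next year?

I'd fix the pacing rate first, because many antiarrhythmics act in a rate-dependent way.

1. Have everyone pace at 2 Hz and twice threshold, rechecking capture in drug.
2. Supply one drug from one batch of solution. Flecainide at about 10 µM is a reasonable choice to pilot.
3. Match the readout to the drug, using upstroke velocity for sodium blockers. IKr blockers do little in adult mouse.
4. Match flow rates and chamber temperatures, allowing 30 minutes to equilibrate and a timed 20 to 30 in drug.
5. Use thin, well-oxygenated muscles resting negative to −75 mV.
6. Express responses relative to each muscle's baseline, ideally within one impalement.

Rehearse on every rig with dye first, since differences in tubing can delay drug arrival by minutes.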